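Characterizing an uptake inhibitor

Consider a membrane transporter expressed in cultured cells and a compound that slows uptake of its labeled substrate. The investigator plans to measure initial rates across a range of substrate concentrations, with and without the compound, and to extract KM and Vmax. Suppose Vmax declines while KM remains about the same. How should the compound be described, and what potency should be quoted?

The customary answer is "noncompetitive," with one IC50 for all substrate concentrations. That expectation needs its own test. At the human serotonin transporter in HEK293 cells, noribogaine gives this very pattern, yet its IC50 is about threefold lower when high serotonin is present during both preincubation and uptake. How far this extends to other inhibitors, other transporters or neurons remains open.

First, and most importantly, measure full inhibition curves far below and well above KM. For a KM near 2 µM, choose 0.1 and 10 µM substrate. Measure uptake itself, since radioligand displacement can point the opposite way. In membranes in 120 mM sodium, serotonin competes with noribogaine and raises its IC50.

Second, run each curve with and without substrate in the preincubation, making four curves. Hold inhibitor exposure constant, for example at 10 minutes, and give each curve its own vehicle control. Use matching preincubations in the saturation assay, because saturation curves without serotonin preincubation miss noribogaine's shift.

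Third, fit the competitive and uncompetitive inhibition constants, Kic and Kiu, for each protocol. With substrate concentration S and inhibitor concentration I, the rate is

v = Vmax × S/[KM(1 + I/Kic) + S(1 + I/Kiu)].

Fourth, calculate the KM predicted at each inhibitor concentration:

apparent KM = KM(1 + I/Kic)/(1 + I/Kiu).

Compare this with the measured confidence interval. If the interval covers both the prediction and the control KM, the saturation assay could not have resolved the drop.

Finally, assign the label from the four uptake curves. An IC50 that falls at high substrate under both protocols indicates an uncompetitive component. One that falls only after substrate preincubation indicates dependence on prior exposure. In either case, quote each IC50 with its conditions. Repeat the measurement if the intervals are wide, and keep "noncompetitive," for the tested range, only when IC50 is constant under both protocols with tight intervals.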